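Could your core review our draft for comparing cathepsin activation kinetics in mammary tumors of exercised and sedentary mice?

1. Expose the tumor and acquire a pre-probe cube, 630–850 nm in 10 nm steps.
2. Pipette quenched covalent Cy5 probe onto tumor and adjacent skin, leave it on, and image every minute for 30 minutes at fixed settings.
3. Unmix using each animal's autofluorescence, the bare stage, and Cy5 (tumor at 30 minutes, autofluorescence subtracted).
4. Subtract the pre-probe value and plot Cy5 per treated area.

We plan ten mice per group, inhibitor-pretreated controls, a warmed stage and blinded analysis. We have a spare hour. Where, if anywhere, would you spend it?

The probe arrives as a pool of quenched molecules on the tissue surface. Some enter the tissue, react with cathepsins and stay bound, so loss of activated product is a minor concern. Much of the rest stays in view because nothing is washed off. Quenching is incomplete, and a large excess of dim, intact probe can rival a small amount of activated probe. Its contribution may also change as the liquid spreads, dries or soaks in.

That light has no component of its own in your unmixing. The autofluorescence and stage references contain no probe, while the 30-minute Cy5 reference contains both forms. Intact probe will therefore be counted largely as activation, and subtracting a pre-probe value cannot remove it. If exercise changes tumor size or shape, different pooling could resemble different enzyme activity, even after dividing by area.

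Warming, fixed settings and blinding cover temperature, acquisition and analyst effects, and individual autofluorescence references cover native tissue differences. The inhibitor controls will reveal a cathepsin-independent floor, but they cannot alone distinguish intact probe from incomplete inhibition, or reproduce the pool on another animal's tumor.

Spend the hour imaging unactivated probe at the working concentration and volume on a warmed, nonfluorescent surface for 30 minutes, beside buffer, and run the cubes through your unmixing. If its apparent Cy5 signal is negligible against the tumor signal, keep the draft. If it is appreciable and spectrally distinct, add it as a fourth component. If it is appreciable and matches activated Cy5, as is plausible for the same dye, use a cube taken immediately after application as the baseline and interpret only the rise beyond the inhibitor controls as activation.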